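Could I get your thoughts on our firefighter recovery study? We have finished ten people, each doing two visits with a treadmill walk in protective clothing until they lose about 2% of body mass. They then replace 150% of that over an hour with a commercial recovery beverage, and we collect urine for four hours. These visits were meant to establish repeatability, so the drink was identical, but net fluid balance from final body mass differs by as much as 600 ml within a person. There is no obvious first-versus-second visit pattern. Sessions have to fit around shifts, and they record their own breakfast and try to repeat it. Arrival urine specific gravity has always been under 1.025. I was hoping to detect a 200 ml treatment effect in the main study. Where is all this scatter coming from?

My best bet is that your firefighters start in different states because of their shifts. A specific gravity below 1.025 admits appreciably dehydrated people, who retain more of the drink and can appear to recover better.

1. Tighten the starting conditions first. Test at the same hour, at least 48 hours after a night shift or fire exposure. Supply dinner and breakfast to fix sodium and carbohydrate, standardise caffeine, and give 500 ml of water two hours beforehand. Require specific gravity below 1.020 and mass within 1% of a three-morning baseline.
2. Control sweating after the walk. Protective clothing stores heat, so allow a fixed 20 to 30 minutes of cooling before the nude, towel-dried weighing that sets the dose, and keep the recovery room temperature constant.
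3. Account for toilet losses. Have people void before each weighing, and weigh them around bowel movements.

Your existing data can separate these. Recalculate balance as intake minus exercise loss minus urine. If that is just as scattered, compare the within-person differences with arrival mass, specific gravity and shift history. If it is much tighter, look to sweat, stool or weighing error.

Size the study from the standard deviation of the paired differences, since 600 ml is only your worst case. For 80% power to detect 200 ml at two-sided 5% significance, a crossover needs about 20 people if that deviation is 300 ml, or about 10 if you reduce it to 200 ml.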